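shRNAs against one endogenous retrovirus family can lower others

In THP1 monocytic cells selected to express lentiviral shRNAs, at least one pool of two hairpins against the env gene of the human endogenous retrovirus (HERV) family HML-2 also lowers RNA from other families, compared with a control shRNA. These include HERV9NC, HERVK3 and HERV4. They fall even though a sequence search allowing one mismatch predicts that both hairpins are specific.

The usual approach is to run that search, confirm that the target has dropped, and credit it with the phenotype. That risks crediting the wrong family. After irradiation, these knockdown cells have a weaker type I interferon response than controls, but with several families down at once, the change cannot be assigned to HML-2 alone.

One unproven possibility is that losing HML-2 RNA weakens interferon or NF-κB signaling that drives the other families. Alternatively, the hairpins could silence those families, or a host factor controlling them, through partial matches that the search misses.

The decrease occurs with or without irradiation. It does not extend to every transcript, since CXCL1 and CXCL10 RNA are unchanged, although secreted CXCL10 falls. Whether untargeted families fall with other cells, targets or silencing methods is unproven, so allow for it there too.

By default, attribute a phenotype to the shRNA treatment until you have measured other families. A workable recipe is RT-qPCR for about five other expressed families, including distant ones, at baseline and under your stimulus. Align and cluster the sequences within each family, place primers in the least variable region of each cluster, and include controls without reverse transcriptase. Make sure the primers cannot amplify your target.

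Start with the cDNA from your knockdown validation, comparing knockdown and control shRNA across three biological replicates. If the other families hold steady, with confidence intervals that exclude a meaningful drop, call the knockdown specific among the families you measured. If any fall, repeat with each hairpin separately, and replace a hairpin that lowers them when an equally effective one does not. As long as other families fall, report a knockdown of several families and do not credit your target alone.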